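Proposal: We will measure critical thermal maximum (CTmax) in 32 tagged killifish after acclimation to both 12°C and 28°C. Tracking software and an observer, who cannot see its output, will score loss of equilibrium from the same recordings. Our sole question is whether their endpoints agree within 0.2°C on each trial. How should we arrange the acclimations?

Review: Observer bias is the obvious concern, but the software cannot sway someone who never sees its scores.

More interesting is that animals could reach one test by different routes, and living things often retain a state acquired earlier. Rat insulin-producing cells left waiting a week in serum-free culture can, for unknown reasons, stop dividing in response to glucocorticoids. Killifish previously acclimated and tested warm keep about 1°C of extra CTmax after four weeks in the cold, which shrinks their apparent plasticity.

To mislead you, however, that shift must enter the difference you calculate. Yours is between two scores of a single event. If a fish stays upright a degree longer, it does so for software and observer alike.

Use an ordinary crossover. Randomise half the fish to each order, allow four weeks at each temperature, and report the paired scoring differences, accounting for repeated trials on each fish.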